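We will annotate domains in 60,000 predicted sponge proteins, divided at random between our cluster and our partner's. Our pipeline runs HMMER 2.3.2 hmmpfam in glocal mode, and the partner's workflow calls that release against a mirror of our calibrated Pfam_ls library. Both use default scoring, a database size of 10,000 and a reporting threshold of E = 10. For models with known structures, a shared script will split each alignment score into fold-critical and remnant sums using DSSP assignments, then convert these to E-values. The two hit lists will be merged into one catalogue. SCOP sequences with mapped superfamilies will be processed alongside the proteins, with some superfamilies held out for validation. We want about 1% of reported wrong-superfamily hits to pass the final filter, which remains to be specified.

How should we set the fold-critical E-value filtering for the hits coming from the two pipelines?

An E-value in HMMER 2 depends on the score, the model's stored calibration parameters and the database size. Your two sites share the release, glocal models, calibration, scoring and database size, so the same sequence should receive the same result at either. Separate calibration could have introduced small differences, but a mirrored library carries identical parameters. The shared script removes another source of disagreement, and random allocation of about 30,000 proteins to each site leaves little room for a difference in composition. I see no reason for separate cutoffs or rescaling.

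The nominal fold-critical E-value could mislead, because a calibration for whole alignments need not describe a partial score. Nor would E = 0.01 mean that 1% of reported wrong hits survive. Your SCOP controls address both problems, since the value only has to rank hits, while the labels show where to cut.

The precision of that cutoff depends on how many wrong hits the controls produce. A thousand would leave only ten in the relevant tail, with roughly 30% relative sampling error, whereas ten thousand would bring that near 10%. Related sequences make the real uncertainty larger, but at a reporting threshold as loose as E = 10, I expect a few thousand diverse SCOP sequences to be adequate for a target of about 1%.

That loose threshold could also yield several hundred thousand chance hits across 60,000 proteins. Depending on how many involve models with structures, a filter working exactly as intended could retain hundreds or thousands. This is consistent with your target, which concerns the share of wrong hits that pass, and does not imply that the catalogue is 99% correct.

Use one fold-critical cutoff for both pipelines. Pool the reported wrong-superfamily hits from the SCOP calibration set, counting each once, and take the E-value below which 1% fall. Fix that value, measure its pass rate on the held-out superfamilies as planned, and apply it to all merged hits that have a fold-critical score. I am very confident that a common cutoff is right, and moderately confident that the rate will carry over to the sponge proteins.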